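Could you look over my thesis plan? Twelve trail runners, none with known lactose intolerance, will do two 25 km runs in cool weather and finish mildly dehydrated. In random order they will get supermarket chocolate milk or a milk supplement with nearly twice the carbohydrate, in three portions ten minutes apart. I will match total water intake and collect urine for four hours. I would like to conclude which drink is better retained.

Add stool records to both visits. These drinks are partly malabsorbed after long runs, even in runners like yours, and either can cause diarrhoea. Calculating (intake − urine)/intake counts that water as retained, and your crossover cancels the error only if stool water losses match.

Expect the supplement to give somewhat over 100 ml less urine, along with more malabsorption and no detectable advantage in body water or plasma markers. It may also give more stool, but the evidence is thin, and whether that erases the saving is unknown.

For all four hours, have each runner record every bowel movement, its consistency and its approximate mass. Enter zero when there is none. Symptoms build around the third and fourth hours, so ask about later diarrhoea too. Breath hydrogen can signal malabsorption but cannot tell you the water lost.

For each runner, calculate the urine saved and the extra stool passed on the lower-urine drink, then compare the averages. If the extra stool is small beside the saving, name that drink the winner. If it rivals the saving, write that the ranking is unresolved, unless you can measure and subtract stool water.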